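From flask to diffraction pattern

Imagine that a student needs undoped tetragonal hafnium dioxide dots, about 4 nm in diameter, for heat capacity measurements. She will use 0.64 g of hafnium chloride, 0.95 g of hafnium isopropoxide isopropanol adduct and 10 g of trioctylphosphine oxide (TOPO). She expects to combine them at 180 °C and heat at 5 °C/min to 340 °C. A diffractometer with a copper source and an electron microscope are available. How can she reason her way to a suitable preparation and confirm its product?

1. Begin with what the reagents experience. Her ramp lasts (340 − 180)/5 = 32 minutes, so they spend about half an hour below the final temperature. In TOPO, this history gives monoclinic rods. Adding the same powder at 340 °C removes that interval and gives near-round dots of about 4 nm.

2. Separate the outcome from its explanation. Perhaps the cooler interval nucleates rods, or perhaps hot addition expels volatile ingredients and changes the reaction. Under either guess, the instruction is to heat the solvent first.

3. Turn that into a procedure. She mixes the solids, 2 mmol each, in a glovebox and seals them in a glass vessel. She degasses the TOPO under vacuum at 120 °C for an hour in a 100 mL three-neck flask, then heats it under argon to 340 °C. Stirring vigorously, she tips in the powder against an argon counterflow, behind a shield in a hood because flammable, corrosive vapors can form rapidly. She tries two hours, using aliquots to judge the hold, then cools to about 80 °C, washes with acetone and centrifuges.

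4. Work out what diffraction can show. The Scherrer relation gives the peak width as β = 0.9λ/(D cos θ). With wavelength λ = 0.154 nm, crystal size D = 4 nm and scattering angle 2θ near 30°, β is about 0.036 radians, or 2°. Monoclinic hafnia has strong peaks near 28° and 32°, while tetragonal hafnia has one near 30°, so these patterns can be told apart. The dots give the tetragonal type. Such broad peaks, however, blur the small splittings that distinguish tetragonal from cubic and can hide some monoclinic material. If the cubic question matters, she can try Raman spectroscopy or pair distribution analysis.

5. Allow for the measurement itself. High-resolution electron imaging can convert dots to monoclinic, so a lattice image need not represent what left the flask.

She should therefore add the powder at 340 °C, establish phase with X-rays and confirm shape at low electron dose.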